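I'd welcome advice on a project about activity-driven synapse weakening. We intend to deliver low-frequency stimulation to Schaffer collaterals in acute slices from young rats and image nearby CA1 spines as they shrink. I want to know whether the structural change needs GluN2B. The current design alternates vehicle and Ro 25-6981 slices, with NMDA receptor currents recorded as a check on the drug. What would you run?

I would run three arms, adding the competitive GluN2B antagonist conantokin-G. My reason comes from hippocampal slices of mice roughly 25–35 days old, where shrinkage is induced by bath NMDA. There the response requires GluN2B, and conantokin-G blocks most of it. Ro 25-6981 leaves it intact despite halving receptor current, so it would pass your drug check and still mislead you.

That behavior isn't established for synaptic stimulation in rats, which is why you should compare the inhibitors before depending on Ro 25-6981. Rotate vehicle, Ro 25-6981 and conantokin-G across slices on the same days. For conantokin-G, borrow the mouse schedule of 2 µM, introduced 40 minutes before recording and never washed out. Image a baseline, stimulate identically in every arm, and measure the same spines over the next hour.

If both drugs suppress shrinkage, they agree in pointing to GluN2B. If only conantokin-G does, the verdict depends on the inhibitor, and you cannot use the Ro 25-6981 result to exclude the subunit. Order conantokin-G now and include it from the first rat.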